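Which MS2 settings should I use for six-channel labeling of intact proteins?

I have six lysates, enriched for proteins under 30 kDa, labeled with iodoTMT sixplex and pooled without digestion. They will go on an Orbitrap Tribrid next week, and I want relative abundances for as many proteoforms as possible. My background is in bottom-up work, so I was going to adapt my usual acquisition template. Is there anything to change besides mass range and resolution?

Most people would start with a single stepped HCD scan at 30/40/50%. It identifies plenty, but intact proteoforms need far more energy to release reporters than to give sequence fragments. Only about a quarter of your cysteine-containing identifications may show all six channels. The ratios you do get can look accurate, so the loss is easy to miss.

The main fix is to acquire two MS2 scans per precursor: CID at 25% normalized energy for identification and HCD at 80% for reporters. Expect roughly 30% fewer identifications, but up to about twice as many quantified proteoforms.

Even then, many will lack channels, so plan with this formula:

Quantified count = identifications × cysteine-containing fraction × reporter completeness.

Use 0.6 for completeness with two scans, or 0.25–0.3 with stepped HCD. For bacterial lysate, start with a cysteine-containing fraction near 0.4.

Then set up the rest as follows.

1. Isolate with a 2 m/z window. Going wider slightly worsens ratio compression, while going much narrower loses quantifications for little benefit.
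2. Use FAIMS with stepped compensation voltages, which can triple the yield and reduces compression. More negative voltages favor smaller proteoforms.
3. Combine reporters from all scans, identified or not, whose deconvolved precursor masses agree within 10 ppm and 30 seconds. FLASHDeconv does this.
4. Keep only proteoforms with cysteine and all six reporters. Reporters on cysteine-free species suggest co-isolation.
5. If you need more depth, fractionate after pooling, allowing several times the instrument time.

These expectations rest mainly on bacterial samples and one instrument, so treat the energies as starting points. Run a pilot, count completeness among cysteine-containing identifications, and put your value into the formula. Check compression separately by mixing a proteome labeled at known ratios with a second one labeled equally across channels.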